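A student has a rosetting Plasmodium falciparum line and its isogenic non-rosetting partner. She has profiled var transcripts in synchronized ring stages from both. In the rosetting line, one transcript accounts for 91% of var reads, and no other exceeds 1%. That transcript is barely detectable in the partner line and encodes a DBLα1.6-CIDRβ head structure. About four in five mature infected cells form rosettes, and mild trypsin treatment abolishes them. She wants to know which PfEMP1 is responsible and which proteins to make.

The choice follows from how selection shapes a transcript profile. Selection keeps whole cells that rosette, so it enriches every var transcript those cells make. Normally each cell expresses one variant, and the enriched transcript encodes the adhesin.

If a cell displayed two variants, however, both would be enriched. The passenger could be unique to the rosetting line and stain nearly every mature infected cell. Evidence for this comes from very few cultured lines, but it justifies testing all candidates together whenever several transcripts are abundant.

That argument requires a second abundant transcript. Here the leader makes up 91% and nothing else exceeds 1%, so there is no rival. The usual reading holds, and she should go ahead with functional confirmation of this one variant.

1. Note the supporting evidence. DBLα1.6 followed by CIDRβ favors rosetting, and trypsin sensitivity fits PfEMP1.

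2. Make its NTS-DBLα, which is the usual erythrocyte-binding region. Make the adjacent CIDR separately as a comparator, and leave downstream domains for later.

3. Incubate uninfected erythrocytes with each protein at 100 µg/ml for an hour on ice. Measure binding by flow cytometry alongside known rosetting and non-rosetting NTS-DBLα controls.

4. Raise IgG against the NTS-DBLα and stain both lines. If the assignment is right, the stained fraction should roughly follow the rosette frequency.

5. Treat rosetting cultures with the IgG at 0.1–100 µg/ml for an hour at 37°C. Count the remaining rosettes, using IgG against an irrelevant variant as the control.

She can assign the adhesin when staining, binding and disruption agree. If the protein does not bind, she should check its folding and then try other domains. If it binds but the IgG fails to disrupt, the candidate still stands, because antibodies against a true binding domain occasionally do not block.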